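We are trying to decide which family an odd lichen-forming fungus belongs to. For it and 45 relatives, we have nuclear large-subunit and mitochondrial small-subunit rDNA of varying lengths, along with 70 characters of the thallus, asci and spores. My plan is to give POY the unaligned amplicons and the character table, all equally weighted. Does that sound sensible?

I would change the sequence input. Despite equal weights, direct optimization can rearrange gaps until your fungus fits the family it resembles, concealing DNA evidence for another placement.

Use fungal rRNA secondary structures to identify positions that correspond across all your taxa. Enter those as prealigned data, counting gaps as a fifth state. Allow realignment only within the remaining doubtful stretches, entered individually. Helices that are not homologous belong in different fragments, even when they lie close together. Now include your character table, whose influence on alignment is confined to those stretches.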